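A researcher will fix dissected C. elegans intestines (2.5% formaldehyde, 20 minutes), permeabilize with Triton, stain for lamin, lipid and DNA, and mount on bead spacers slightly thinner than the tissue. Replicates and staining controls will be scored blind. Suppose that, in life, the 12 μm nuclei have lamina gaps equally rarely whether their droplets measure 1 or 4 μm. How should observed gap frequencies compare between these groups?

If this experiment wrongly linked large droplets to lamina gaps, the step I would look at first is mounting. The coverslip presses on the tissue, and a large droplet might be forced through the lamina where a small one would not. Staining controls would look fine, and blinded scorers would faithfully count the tears.

For that to happen, the nucleus would have to flatten enough to load the droplet against its envelope. A 4 μm droplet spans only a third of a 12 μm nucleus, so pinching it would take a loss of roughly two thirds of the nuclear height. Spacers slightly thinner than the intestine imply a compression of perhaps 10–20%, shared with the surrounding cytoplasm, after which the beads carry the load. Even if the nucleus flattened in proportion, it would remain about 10 μm tall. A droplet already touching the lamina could feel some local stress, but by then formaldehyde has crosslinked the lamina and chromatin, and Triton has made the membranes leaky, so sustained pressure cannot readily build inside. Size-dependent tearing is unlikely with this mount.

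The other route is optical. A large droplet refracts light and could dim the lamin signal behind it, resembling a gap. However, a sphere of a few micrometers should generally cause partial dimming on its far side, and following the lamina through adjacent optical sections should distinguish that from a true break. It is unlikely to produce many convincing gaps.

I would expect gaps to be rare and about equally frequent in the 1 μm and 4 μm groups, as they are in life. Any small background from dissection or fixation should be similar in both. Fixing before mounting and supporting the coverslip on beads are adequate protection, and the plan can go ahead as it stands.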